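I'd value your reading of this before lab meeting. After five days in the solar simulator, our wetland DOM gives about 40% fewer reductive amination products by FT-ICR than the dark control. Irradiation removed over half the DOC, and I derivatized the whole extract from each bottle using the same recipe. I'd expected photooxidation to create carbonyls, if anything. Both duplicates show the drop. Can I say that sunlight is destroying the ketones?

Not yet. The irradiated vials held less than half as much carbon, so unless you matched concentrations at injection, fewer products could simply mean more peaks fell below detection. The same recipe also gave them over twice the reagent per unit carbon. Labeling can fall once the dose passes its optimum, so that could mimic ketone loss, as could extra salt carryover.

Rerun the existing products at matched carbon and compare the fraction of formulas labeled. That won't undo a dose effect, so then derivatize equal carbon amounts, or run a dark control cut down to the irradiated amount with the same recipe. If that control drops similarly, loading or dose explains it.

Ketone loss is plausible, since sunlight both makes and destroys carbonyls, and small photoproducts escape extraction and FT-ICR. For lab meeting, I'd say, "We detected 40% fewer products after losing over half the DOC, and a comparison at matched carbon and reagent dose is next."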